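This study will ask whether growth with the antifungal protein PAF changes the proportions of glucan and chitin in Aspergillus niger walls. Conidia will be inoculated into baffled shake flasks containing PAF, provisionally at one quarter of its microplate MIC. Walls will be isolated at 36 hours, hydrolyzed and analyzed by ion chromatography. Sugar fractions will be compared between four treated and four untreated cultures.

The provisional dose comes from microplate wells, yet it will act on ungerminated spores in shaken flasks. That transfer fails for another antifungal protein, AfpB, which prevents measurable flask growth of at least one Penicillium digitatum strain at a sixteenth of its reported plate MIC. PAF and A. niger may show no such gap, but we will check before committing material.

A single PAF batch and conidial suspension will supply a plate MIC and four baffled flasks under the study conditions. The flasks will receive no PAF, MIC/4, MIC/32 or MIC/256, and their mycelium will be weighed at 36 hours.

If MIC/4 provides enough for wall isolation, we will retain it. If it falls short despite normal control growth, we will first try replicated twofold dilutions below the lowest concentration with insufficient yield.

Sugar fractions will be reported alongside biomass, and differences in severely stunted cultures will not be attributed solely to direct PAF action. The eight study cultures will be inoculated only after a dose has yielded enough wall material for chromatography.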